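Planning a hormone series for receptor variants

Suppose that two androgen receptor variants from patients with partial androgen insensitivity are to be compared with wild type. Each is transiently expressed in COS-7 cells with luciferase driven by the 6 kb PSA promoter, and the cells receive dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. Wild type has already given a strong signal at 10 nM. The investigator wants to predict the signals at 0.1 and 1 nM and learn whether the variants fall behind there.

A prediction scaled down from 10 nM with a subnanomolar EC50 can be tenfold too high. Although DHT binds tightly, the promoter strongly shapes how much hormone transcription requires and how steeply it rises. PSA can be almost silent at 1 nM, leaving normal and defective receptors indistinguishable.

First, predict from the same promoter and cells. Here, expect no induction at 0.1 nM and only 1- to 2-fold at 1 nM.

Second, pilot candidate reporters over the full range. For low doses, favor two hormone response elements ahead of a TATA box, which respond well at 1 nM. Inspect vehicle signals too, because high background, as can occur with MMTV, compresses fold induction.

Third, sample the PSA rise at 2, 3 and 5 nM, and seek its plateau at 30 and 100 nM. Fit

fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n),

where c is concentration and the slope n is free. A slope of one cannot describe a baseline-subtracted signal that grows more than tenfold over a tenfold dose step.

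Fourth, run a 10 nM control and the tandem-element reporter alongside the low doses. If both respond, flat PSA readings probably reflect the promoter.

Fifth, normalize to receptor protein and express signals relative to vehicle-treated wild type, preserving basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at every responsive dose, since a deficit can become a gain as hormone increases.

Finally, confirm important variants on PSA at doses that activate it, because an effect occasionally reverses between promoters.

These expectations rest on limited evidence, and results from other laboratories are mixed. Check them with your own wild-type series, and repeat it when cells, serum, ligand or receptor level change. Endogenous genes need not share the reporter's threshold.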